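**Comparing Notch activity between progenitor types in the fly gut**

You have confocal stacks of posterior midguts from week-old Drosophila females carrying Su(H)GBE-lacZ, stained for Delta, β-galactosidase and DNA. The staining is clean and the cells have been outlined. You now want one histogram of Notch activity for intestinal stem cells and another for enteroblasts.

**Problem:** The stem cell histogram will mostly describe noise.

**Cause:** These cells have weak but real Notch activity that Su(H)GBE-lacZ misses. Longer exposure is unlikely to recover it.

**Remedy:** Repeat the staining with E(spl)mβ-lacZ, which generally labels stem cells faintly and enteroblasts strongly. Assign identity by Delta, since both types express this reporter. From each cell's mean intensity, subtract the median of matching reporter-free cells.

**Verification:** Induce Notch RNAi in adult progenitors and confirm that the faint signal falls to about background. Reporter linearity is unestablished, so avoid quoting an activity ratio.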